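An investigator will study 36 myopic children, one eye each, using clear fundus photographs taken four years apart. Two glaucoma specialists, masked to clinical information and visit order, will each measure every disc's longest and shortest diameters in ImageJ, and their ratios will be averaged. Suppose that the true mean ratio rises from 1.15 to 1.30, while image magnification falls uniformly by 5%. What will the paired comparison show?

Consider what the disc goes through. Over four years, the growing eye stretches and tilts it, making its outline more oval. Nothing during a visit, whether waiting, dilation or the flash, appreciably changes that outline, so it is photographed in the state you care about.

Its image then passes through optics that magnify 5% less at follow-up. Both diameters are multiplied by 0.95, which cancels in their ratio. For example, a disc that would measure 260 by 200 pixels measures 247 by 190, and both give 1.30. Only unequal scaling would matter, and it would take roughly a 12% directional distortion to erase your change. Uniform shrinkage supplies none.

Finally, the readers must find its edge, and a developing myopic crescent could be mistaken for disc. On clear photographs, specialists are likely to err by a few percent, well short of the 13% rise in ratio.

The paired comparison should therefore show the mean ratio rising from about 1.15 to 1.30, an increase of about 0.15, with no magnification correction needed. With 36 children, that should be clearly significant: even an illustrative standard deviation of 0.15 for the changes gives a 95% interval of roughly 0.10 to 0.20.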